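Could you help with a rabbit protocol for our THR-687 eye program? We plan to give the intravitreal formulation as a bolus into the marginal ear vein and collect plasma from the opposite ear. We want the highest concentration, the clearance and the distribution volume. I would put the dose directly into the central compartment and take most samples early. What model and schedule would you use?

The usual approach sends drug straight into blood, and its flaw appears when the dose starts in the vitreous. It then predicts a THR-687 peak at about two hours, although rabbit plasma peaks after half a day to a day. Findings on that delay vary by lab and drug, so an intravitreal study calls for a timing pilot, with a transit compartment added if the peak is late.

Your dose goes into an ear vein. It is in the circulation from the outset, whatever the formulation was designed for, so your plan is right.

Take a predose sample, then draw at about 2, 5, 10, 20 and 40 minutes and at 1, 2, 4 and 8 hours. The earliest draws matter most, because systemic clearance is rapid and they define the central volume. Fit one- and two-compartment bolus models and choose between them using the residuals and parameter precision. Report the fitted initial concentration as the maximum, dose divided by that concentration as central volume, and dose divided by total AUC as clearance.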